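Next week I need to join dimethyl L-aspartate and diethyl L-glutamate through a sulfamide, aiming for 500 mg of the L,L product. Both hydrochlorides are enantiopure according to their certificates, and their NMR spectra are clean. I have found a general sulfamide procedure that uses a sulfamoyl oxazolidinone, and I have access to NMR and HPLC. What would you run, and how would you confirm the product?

Most chemists would reflux the oxazolidinone with excess amine and dismiss any extra peaks as dirt. With these esters, be ready for two diastereomers, possibly in similar amounts and hard to separate. Deprotonation by hot base is the suspected cause, on slender evidence.

I would go through the sulfamoyl chloride instead. Hold the aspartate salt, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride between 60 °C and reflux for 24 hours. Leave base out entirely and scrub the acidic fumes. Strip the volatiles, stir in ether for an hour, filter and concentrate.

Bring the residue to about 0.14 M in dichloromethane with 1.1 equivalents of glutamate salt. Once it is ice-cold, add 1.3 equivalents of triethylamine, topping up cold toward 2.1 if conversion stops. Give it 30 minutes at room temperature, wash with 1 M hydrochloric acid and brine, and run a column.

Inspect crude and final samples for doubled carbon signals. Quantify by HPLC, co-injecting product made from D-glutamate to demonstrate separation, and check enantiomeric purity on a chiral column.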